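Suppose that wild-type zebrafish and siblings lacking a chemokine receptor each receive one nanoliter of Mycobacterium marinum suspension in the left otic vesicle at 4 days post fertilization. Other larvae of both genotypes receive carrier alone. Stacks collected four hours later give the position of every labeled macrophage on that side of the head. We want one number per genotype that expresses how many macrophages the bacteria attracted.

Let infection attract R macrophages on average, of which a fraction f enters the vesicle. Let a and b be the resident and wound-attracted cells inside and around it. The mean infected counts are then:

Inside: I = a + fR

Surrounding: S = b + (1 − f)R

Subtracting the carrier count from I alone gives fR. At 3 days, enough cells enter for this to be a useful readout. At 4 days, f is lower because cells congregate outside, so even a large difference in R may shrink into the counting noise. We cannot divide by f, since the decline has been seen only qualitatively.

Adding the equations removes the unknown fraction:

I + S = a + b + R

Carrier-injected larvae supply a + b. Hence, for each genotype:

R = mean infected (I + S) − mean carrier (I + S)

This holds only if the surrounding region contains the recruits that stayed outside. Its edge should therefore lie where infected and carrier density profiles meet in pilot wild types, and be chosen before comparing genotypes. Move that edge a little each way to check that the conclusion stands.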